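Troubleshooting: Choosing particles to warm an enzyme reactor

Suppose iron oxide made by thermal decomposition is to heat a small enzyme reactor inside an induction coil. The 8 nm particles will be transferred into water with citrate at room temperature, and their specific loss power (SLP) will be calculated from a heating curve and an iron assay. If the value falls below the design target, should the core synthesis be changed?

A quick verdict could blame the cores for iron that is not in magnetic particles at all. An assay counts paramagnetic iron, which gives negligible heat. In co-precipitated particles of roughly 10 nm, warmed with a large dose of citric acid and centrifuged, the nonmagnetic share is often about half, making the particles look half as effective as they are. Whether that extends to thermal decomposition and a room-temperature transfer isn't established, so check this fluid as follows.

1. Take a known volume of the final aqueous dispersion, after all processing, so that it matches what goes into the coil.

2. Freeze it at 250 K and record its magnetic moment in fields up to 5.5 T.

3. Remove the diamagnetic contribution of the water. Fit the straight high-field portion and extend it to zero field. The intercept, m₀, is the spontaneous moment and excludes paramagnetic iron.

4. Calculate the magnetic oxide concentration, c = m₀/(σ × aliquot volume). Here σ is magnetization per mass of oxide core, and 50 A·m²/kg is a working value for 7–8 nm cores. With m₀ in A·m² and volume in m³, c comes out in kg/m³, which equals mg/mL.

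5. Assay total iron in the same dispersion and compare it with magnetic iron, about 70% of c. Repeat the calculation with the lowest σ plausible for your cores. If magnetic iron still falls short, the choice of mass matters.

6. Where there is such a shortfall, calculate SLP = heating power/(c × heated volume). State σ, because the result is proportional to it. Where the two iron figures agree, keep the assay-based value.

Recalculating does not change the heat that a milliliter delivers, so size the reactor charge from the fluid's measured power. Decide whether to change the synthesis from the SLP you reach in step 6.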